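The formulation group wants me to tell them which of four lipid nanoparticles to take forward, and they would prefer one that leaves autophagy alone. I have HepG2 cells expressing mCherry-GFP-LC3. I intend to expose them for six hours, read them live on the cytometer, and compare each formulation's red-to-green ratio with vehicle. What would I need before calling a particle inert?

I should first examine each channel in fed and starved HepG2, with and without bafilomycin A1, since labs' findings differ. Six hours of starvation costs MCF-7 cells almost as much mCherry as GFP, the red probably through degradation. Here, a shared loss could make an active particle look inert. If bafilomycin-sensitive red loss flattens my ratio, I'll dose mCherry-GFP cells lacking LC3 in parallel as a practical correction. Each colour then scores one minus its LC3 fold change over its no-LC3 fold change, both relative to vehicle. I'll nominate a formulation only after seeing both channels.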